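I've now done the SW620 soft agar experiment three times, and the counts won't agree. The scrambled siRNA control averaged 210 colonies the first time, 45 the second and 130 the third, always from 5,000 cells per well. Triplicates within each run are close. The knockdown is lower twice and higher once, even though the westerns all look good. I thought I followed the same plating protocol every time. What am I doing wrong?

Tight triplicates point to something that changes per tube or per day, and my best bet is agar temperature. Tubes mixed at different moments get different heat exposure, which could even reverse your result. Equilibrate one batch, measure it (37°C for low-melting agarose, 40°C for agar), and alternate plating order.

Next come counting errors and clumps, since SW620 is small and clusters readily. Strain, count viable cells twice, and collect the loosely attached cells too. Then standardize confluence, serum lot and time since transfection. If cells stay in reduced serum for days after transfection, keep that period constant too, since it might lower colony counts even in full-serum agar.

To distinguish these, inspect on day one and plate 500 cells from each suspension on plastic. If only agar counts swing, suspect the gel first. If both do, suspect counting or cell health.

Compare knockdown with control within each run, using two siRNAs. If it still flips, the effect may be small or fading, so try stable shRNA.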